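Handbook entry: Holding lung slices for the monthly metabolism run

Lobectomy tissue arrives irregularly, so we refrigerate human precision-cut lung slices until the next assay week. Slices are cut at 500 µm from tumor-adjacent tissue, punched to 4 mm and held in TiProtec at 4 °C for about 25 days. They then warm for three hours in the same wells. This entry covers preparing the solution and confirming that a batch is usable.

The usual recipe includes deferoxamine and LK 614, but after three to four weeks these iron chelators can leave metabolism two to five times lower, while live/dead staining looks acceptable.

1. Omit both, because storage exceeds 14 days.
2. Measure Alamar Blue before storage and after rewarming, because intact membranes do not prove function.
3. Calculate 100 × (stored − blank) / (baseline − blank) per donor, because baselines vary.
4. Pilot both formulations within donors for the full 25 days before committing a batch, because the evidence is limited.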